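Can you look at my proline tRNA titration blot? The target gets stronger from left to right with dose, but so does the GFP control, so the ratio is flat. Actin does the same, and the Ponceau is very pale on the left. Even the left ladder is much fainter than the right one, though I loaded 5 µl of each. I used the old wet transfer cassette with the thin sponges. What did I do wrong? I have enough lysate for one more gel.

Your transfer was most likely uneven, with the thin sponges giving poor contact on the left. The ladder is the giveaway, since neither tRNA dose nor lysate loading could make it fainter. This blot can't tell you whether the tRNA works, even from the ratios.

1. If you still have the gel, stain it with Coomassie. More protein remaining on the left supports poor transfer.
2. Use new sponges and preferably another cassette, or add filter paper until the sandwich is snug. Roll out bubbles and submerge the whole gel.
3. Test the setup with ladder and expendable lysate loaded equally across a gel. If one side is still pale, borrow another tank and electrode insert.
4. Load your real samples at equal protein in shuffled dose order, with ladder at both ends, so position can't mimic a dose response. If signal allows, load half and keep the rest.
5. Transfer with your usual settings, typically 100 V for 60 to 90 minutes in the cold, and confirm even Ponceau staining before blocking.

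Quantify target and GFP separately against total protein before taking their ratio. If both still rise with dose while Ponceau and actin are level, the tRNA plasmid is affecting GFP too, and you shouldn't use GFP as the normalizer.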